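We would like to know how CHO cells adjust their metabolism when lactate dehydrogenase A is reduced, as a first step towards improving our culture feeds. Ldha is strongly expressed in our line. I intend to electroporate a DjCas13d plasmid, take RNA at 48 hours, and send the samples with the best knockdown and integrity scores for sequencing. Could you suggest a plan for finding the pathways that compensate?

Settle the enzyme first, because those two scores can pass a sample full of side effects. In plasmid-transfected human 293FT and mouse neuro-2A cells, attacking an abundant message with DjCas13d generally moves hundreds of other genes, and rRNA can still look fine. hfCas13d moves far fewer while achieving comparable depletion. Not every lab gets the same result, and hamster cells need their own test.

Electroporate each enzyme with the same Ldha spacer and, separately, a non-targeting spacer, using the direct repeat that belongs to it. Include an independent, untargeted mCherry gene and at least three replicates. After 48 hours, run Ldha qPCR and divide each enzyme's red signal by that of its own control.

If hfCas13d gives usable knockdown and retains at least as much signal as DjCas13d, proceed with it. If not, compare the two by RNA-seq before considering DjCas13d, since a bright reporter cannot establish specificity.

Budget for hfCas13d in the main run, and reproduce the leading metabolic hits with siRNA before changing any feed.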